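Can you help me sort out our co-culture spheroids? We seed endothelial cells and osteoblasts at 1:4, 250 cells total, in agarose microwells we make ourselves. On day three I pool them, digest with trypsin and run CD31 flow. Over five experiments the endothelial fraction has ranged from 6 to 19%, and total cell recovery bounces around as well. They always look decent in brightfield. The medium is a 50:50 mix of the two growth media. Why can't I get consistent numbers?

My best bet is the digest, since both recovery and endothelial fraction vary. In order, I'd check:

- Dissociation. Trypsin can clip CD31, and undigested cores get strained out. Try collagenase I (1 to 2 mg/mL, 30 minutes, 37°C), then brief Accutase, using BSA-coated plastics.
- Endothelial death. Your mix halves their growth factors, so restore full-strength supplements and keep passage numbers consistent.
- Seeding. Remix often and stain the starting suspension to confirm 20%.

Next run, split one pool between both digests, alongside identically treated 1:4 monolayer cells, with counting beads and viability dye. Dim CD31 in trypsinized controls means clipping, while better spheroid yield with collagenase means incomplete release. If both stay low, prelabel the endothelial cells with CellTracker and image intact spheroids on days one and three to confirm real loss. Focus up the well walls too, since agarose roughened by demolding can strand cells and lower recovery even when the spheroids look fine.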